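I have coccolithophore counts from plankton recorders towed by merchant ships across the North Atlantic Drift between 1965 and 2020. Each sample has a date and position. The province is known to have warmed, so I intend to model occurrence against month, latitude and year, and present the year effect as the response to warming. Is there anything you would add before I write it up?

First establish whether the water those ships sampled warmed. In this province, expect a flat or negative temperature trend at recorder locations, even after adjusting for latitude and month. Sampling bias can exceed the whole warming signal. A plausible, unproven cause is routes shifting across east–west temperature gradients, which latitude cannot absorb.

1. From one gridded temperature product, extract the cells and months sampled, binned and weighted like your counts. Separately extract all the province's cells and months.
2. Fit both with temperature = month effect + a × centered latitude + b × year + error.
3. Compare the two estimates of b and their intervals. Matching seasonal cycles do not guarantee matching trends.
4. If they differ, split sampled temperatures into cell-and-month climatology and anomaly, and refit each. Any climatology trend comes from sampling, while the anomaly trend estimates local warming. Plot longitude against year, and refit on consistently sampled cells.

If disagreement persists, report the coccolithophore trend for the sampled locations without attributing it to regional warming. The ships may have entered different communities.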